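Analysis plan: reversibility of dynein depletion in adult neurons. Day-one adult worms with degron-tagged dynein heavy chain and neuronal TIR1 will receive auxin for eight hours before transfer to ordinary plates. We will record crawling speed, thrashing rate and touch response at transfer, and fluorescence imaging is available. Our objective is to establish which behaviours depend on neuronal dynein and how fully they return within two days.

Establish when each behaviour declines under continuous auxin before interpreting the washout. We will sample age-matched adults across 1 to 24 hours of exposure and separately track dynein after transfer. Behaviours can trail protein loss by different intervals, and protein can stay scarce for days, so hour eight need not be the low point. Any behaviour with an onset beyond eight hours, but within the period of low dynein, may deteriorate while others improve. All three will therefore be compared with age-matched controls at transfer and 24 and 48 hours afterwards, however normal they first appear.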